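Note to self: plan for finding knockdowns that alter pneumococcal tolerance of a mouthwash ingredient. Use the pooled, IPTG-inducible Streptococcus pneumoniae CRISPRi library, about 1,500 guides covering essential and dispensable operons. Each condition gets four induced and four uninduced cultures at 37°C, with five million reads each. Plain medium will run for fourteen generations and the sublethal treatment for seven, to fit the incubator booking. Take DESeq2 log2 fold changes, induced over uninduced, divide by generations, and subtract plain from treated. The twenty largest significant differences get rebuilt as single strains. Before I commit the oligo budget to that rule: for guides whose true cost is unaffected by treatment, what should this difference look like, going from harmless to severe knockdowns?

Dividing by generations assumes that a guide depletes at a constant rate from the moment IPTG is added. In practice, repression has to establish itself and existing protein has to dilute, so cells grow almost normally at first. I will take three generations as a plausible lag, though it will vary by gene.

The plain cultures then express the defect for eleven of fourteen generations, and the treated cultures for four of seven. A guide with the same true cost in both shows about 79 percent of that cost in plain medium and 57 percent under treatment. Treated minus plain is therefore positive, at roughly a fifth of the cost. A knockdown losing half a log2 unit per generation scores about +0.11 and looks protective without any interaction.

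At the severe end, a floor competes with that lag. Five million reads over 1,500 guides gives about 3,300 each, allowing eleven or twelve log2 units of depletion. Complete arrest would lose about eleven in plain medium, so counting only just becomes limiting. Cells that escape repression could matter sooner. If one percent escape, plain depletion stalls near 6.6 units, or 0.47 per generation, while the treated culture still shows about 0.55. The difference then turns negative and mimics sensitisation.

Replication cannot remove either bias, and four cultures at this depth will readily make them significant. Shifts in normalisation should be comparatively small while most guides are harmless. Ranking the largest differences could thus spend much of the budget on ordinary growth defects.

I expect the null difference to start at zero, rise positive with severity, then bend back for the harshest knockdowns, possibly crossing below zero. I am confident of the rise and less sure of the turning point. I will run both conditions for seven generations, which fits the booking and should largely cancel both effects. Before ordering oligos, I will plot the difference against average depletion across both conditions to confirm that the bulk of guides lies flat.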